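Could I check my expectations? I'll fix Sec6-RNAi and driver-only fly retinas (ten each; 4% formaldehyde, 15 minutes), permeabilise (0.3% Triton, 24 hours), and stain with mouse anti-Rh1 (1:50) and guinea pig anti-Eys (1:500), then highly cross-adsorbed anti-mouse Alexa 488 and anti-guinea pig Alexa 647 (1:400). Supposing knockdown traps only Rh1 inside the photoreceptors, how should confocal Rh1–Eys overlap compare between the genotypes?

Let's sketch one ommatidium. Rh1 belongs in the rhabdomeres of R1–R6, while Eys is secreted into the space between rhabdomeres. Our control signals are therefore neighbours, with a little apparent overlap where optical blur joins their edges. If only Rh1 is trapped, it shifts into the cell bodies while Eys stays outside.

Could the antibodies put false Eys signal on that trapped Rh1? We would need the anti-guinea pig secondary to bind mouse IgG strongly enough to rival real Eys staining, or anti-Eys to recognise an unrelated protein. With different hosts and highly cross-adsorbed secondaries, that is unlikely, and Alexa 488 and 647 are too well separated for appreciable bleed-through.

Next, ordinary immunofluorescence assumes a thin, accessible, unpigmented specimen, whereas we have pigmented tissue with tightly packed microvilli. Eye pigment could add background to both channels, but a day in Triton washes much of it out, and most of the remainder lies in pigment cells around the ommatidium. It would have to be bright in both channels within the photoreceptors to mislead us. The packed microvilli can also restrict antibody access, giving crescents of Rh1 staining in normal rhabdomeres. That changes the outline of our control signal, but it doesn't put Eys in the cytoplasm, and the short fixation and long permeabilisation favour access to the trapped pool.

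So we should expect low Rh1–Eys overlap in both genotypes, similar or somewhat lower in Sec6-RNAi as Rh1 moves away from the Eys boundary. The knockdown should show cytoplasmic Rh1 without matching Eys, while Eys remains extracellular. Because overlap starts low, it may change little even with a strong phenotype, so the fraction of Rh1 outside the rhabdomeres will show the defect more clearly.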